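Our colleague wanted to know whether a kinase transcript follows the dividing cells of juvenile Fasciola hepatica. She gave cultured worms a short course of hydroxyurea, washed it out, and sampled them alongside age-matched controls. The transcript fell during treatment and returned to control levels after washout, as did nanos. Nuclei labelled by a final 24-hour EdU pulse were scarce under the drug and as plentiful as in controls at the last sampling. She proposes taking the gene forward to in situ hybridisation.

Her reading is sound. Requiring a rebound goes wrong when proliferation stays suppressed after washout, as can happen after seven days at 25 mM. Worms then resume growing with few labelled nuclei, and a true neoblast transcript would be expected to stay low. Her final EdU pulse, however, shows directly that proliferation returned under her regimen. A neoblast transcript should therefore fall and rise again, just as both her candidate and nanos did. She should count the rebound as support and go ahead with the in situ work to confirm specificity.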